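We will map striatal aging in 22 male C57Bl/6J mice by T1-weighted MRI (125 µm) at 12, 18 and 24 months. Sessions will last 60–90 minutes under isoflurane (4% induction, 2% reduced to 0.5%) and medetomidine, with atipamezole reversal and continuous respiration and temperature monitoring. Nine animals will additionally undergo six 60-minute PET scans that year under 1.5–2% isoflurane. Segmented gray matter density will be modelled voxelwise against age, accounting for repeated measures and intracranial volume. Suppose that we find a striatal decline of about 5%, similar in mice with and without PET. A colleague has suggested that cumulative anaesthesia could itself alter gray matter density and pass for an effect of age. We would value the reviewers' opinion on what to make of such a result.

Your colleague's concern is reasonable in principle, since the number of anaesthetics rises with age in every mouse. Your PET subgroup, however, provides a useful test. The three MRI sessions total 3 to 4.5 hours, largely at low isoflurane concentrations, while PET adds six hours at 1.5–2%. If MRI anaesthesia caused most of a 5% decline through a cumulative effect, the PET animals should lose at least twice as much. A similar decline argues directly against that, although nine versus thirteen mice cannot exclude a small contribution.

An effect that saturates after the first exposure would escape this comparison. But it would require one or two brief, monitored anaesthetics to cause substantial structural loss persisting for six months, with six further exposures adding nothing. That is unlikely in adult mice. Acute effects on perfusion or tissue water should be broadly similar at each scan under the same protocol.

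I would interpret the result as an age-related decline of about 5% in MRI-derived striatal gray matter density, without equating it with neuronal loss. Report the age-by-PET-group interaction and its confidence interval to show how much anaesthetic effect the data allow. The concern does not warrant a redesign or an additional cohort.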